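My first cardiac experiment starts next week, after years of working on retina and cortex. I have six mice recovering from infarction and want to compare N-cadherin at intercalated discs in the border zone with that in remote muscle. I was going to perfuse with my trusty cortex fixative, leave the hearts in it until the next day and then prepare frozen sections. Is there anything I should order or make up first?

Make up a separate heart fixative: 4.5 mL of 40% glyoxal in 55.5 mL PBS, which gives 3%. Add no acetic acid or ethanol. Perfuse after clearing with PBS, then leave the hearts in it overnight at 4°C. Glyoxal mixtures for cortex include acid, and in myocardium even a little can make N-cadherin several times harder to distinguish from background. Strongly acidified versions also shrink the muscle. The evidence is slim, so first check disc contrast in spare hearts against both brief and overnight paraformaldehyde.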